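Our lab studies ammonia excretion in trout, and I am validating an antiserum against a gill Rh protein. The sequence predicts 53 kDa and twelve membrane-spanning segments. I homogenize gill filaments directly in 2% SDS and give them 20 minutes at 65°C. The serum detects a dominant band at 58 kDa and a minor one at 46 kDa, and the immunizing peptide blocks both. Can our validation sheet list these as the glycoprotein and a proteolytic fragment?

What stands out is that a protein with twelve membrane spans went directly into SDS and was then heated. Even 65°C can leave the bulk of such a protein in one well-defined aggregate band, around a quarter above the monomer and just where you expect a glycoform. Atypical SDS binding could meanwhile place the intact glycoprotein at 46 kDa. Peptide blocking cannot decide, because aggregates carry the epitope too.

Divide a gill sample and treat one portion as before. Disrupt the other cold with protease inhibitors, and sediment its membranes for 30 minutes at 100,000 g and 4°C. Extract them overnight at 4°C in buffered saline with inhibitors and 1% dodecyl maltoside. Centrifuge again, mix the supernatant with reducing SDS sample buffer, and let it stand overnight at room temperature. Blot both portions together.

If 58 kDa grows at the cost of 46 kDa in the heated portion, list it as a probable aggregate. If it holds steady, it may be a true modified form. Then try PNGase F on the mild extract at 37°C with a no-enzyme control, remembering that aggregates can carry glycans too. Confirm full length with antibodies to both ends, and record the extraction conditions on your sheet.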